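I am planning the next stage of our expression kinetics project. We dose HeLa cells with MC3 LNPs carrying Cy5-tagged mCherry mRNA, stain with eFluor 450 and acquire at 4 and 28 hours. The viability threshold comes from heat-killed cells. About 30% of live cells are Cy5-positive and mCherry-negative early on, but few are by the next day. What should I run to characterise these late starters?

First find out whether they are healthy. LNP-damaged cells show almost full uptake with barely any reporter, and roughly half can slip through an eFluor 450 gate. That estimate may not hold at your dye concentration, and heat-killed cells cannot test it.

Start with your four-hour files. Widen the scatter gate, still excluding debris and doublets, and overlay the Cy5-positive, mCherry-negative events on untreated cells. A separate cloud at lower forward scatter points to damage.

Next, compare your dye with propidium iodide (PI) and Annexin V, which should label nearly that entire cloud. Since PI overlaps mCherry, use parallel wells given unlabelled particles with non-fluorescent cargo. Stain unfixed cells in calcium-containing binding buffer with PI at 5 µg/mL and titrated Annexin V for 15–30 minutes at room temperature, protected from light. Add more buffer and run them unwashed.

Reserve "late starters" for non-expressers in the main, stain-negative population, and report the damaged population alongside it. Finally, take absolute counts at every harvest, because your dark cells may have disappeared overnight without ever catching up.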